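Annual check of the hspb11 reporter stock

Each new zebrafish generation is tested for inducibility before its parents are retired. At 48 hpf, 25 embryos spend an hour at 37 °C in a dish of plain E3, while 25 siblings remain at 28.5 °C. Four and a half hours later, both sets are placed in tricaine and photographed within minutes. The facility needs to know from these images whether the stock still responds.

Compare the heated and unheated images directly, and keep the procedure as it is. Tricaine causes false negatives when it is present during warming, because this reporter appears to depend on heat-provoked muscle activity. These embryos are warmed in plain E3 and meet the anesthetic only after fluorescence has developed, so that concern does not apply.

1. Use side views taken with identical camera settings, since orientation and exposure both alter apparent brightness.
2. Outline the same trunk region in each embryo and subtract the background. Muscle and notochord can share an outline, which keeps scoring simple.
3. Divide the average of the heated set by the average of the siblings. This expresses the response relative to the clutch's own baseline.
4. Pass the stock if the increase clearly exceeds the variation among controls, because that demonstrates inducibility.
5. If there is no increase, verify the bath temperature and genotype, then repeat with another clutch. A few minutes of anesthesia for photography would not explain the failure.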